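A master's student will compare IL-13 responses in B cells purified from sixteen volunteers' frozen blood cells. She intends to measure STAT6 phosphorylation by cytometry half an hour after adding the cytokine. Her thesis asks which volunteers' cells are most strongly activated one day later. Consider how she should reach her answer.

**1. What could a ranking on phosphorylation get wrong?**

It could place a poor later responder near the top. High pSTAT6 occasionally comes without next-day CD23 induction, though support from donors is slim. A natural truncated IL-13Rα1 isoform produces this split in engineered cells, but is only a possible reason for it in volunteers.

**2. What should she add?**

She should measure CD23 in the same cultures. She grows cells with and without 20 ng/mL IL-13, takes her pSTAT6 aliquot, and stains for viability, CD19 and CD23 after one day. Induction is the treated CD23-positive percentage minus the untreated percentage at that same time. Starting cells won't do as a reference, because their CD23 is variable and is soon lost without stimulation.

**3. Which ranking belongs in the thesis?**

She plots induction against pSTAT6 for all sixteen and checks that any discrepancy repeats in living cells. Agreement lets her keep pSTAT6 for these volunteers. A repeatable discrepancy means she should rank by CD23 induction, which is closer to her question.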